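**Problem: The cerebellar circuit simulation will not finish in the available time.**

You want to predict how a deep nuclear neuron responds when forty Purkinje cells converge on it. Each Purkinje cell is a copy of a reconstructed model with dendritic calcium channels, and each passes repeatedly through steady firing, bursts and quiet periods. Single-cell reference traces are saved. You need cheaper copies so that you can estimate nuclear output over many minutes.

**Remedy:** Use five compartments per cell, including one that keeps the soma and dendrites apart. Ordinary branch merging shortens the tree, which can leave a Purkinje model alternating between bursts and silence. Your nuclear neuron would then never receive tonic inhibition. Do not count on added dendritic load to repair this.

1. Leave the soma alone. Merge the dendrites into three consecutive cylinders, each with radius √(Σrᵢ²) and length Σ(lᵢrᵢ)/Σrᵢ, where rᵢ and lᵢ are its branches' radii and lengths.
2. Place a coupler between the soma and this chain, initially 400 µm long and 3 µm in diameter, with active and passive dendritic properties. Assign smooth-dendrite capacitance to it and its neighbor, and spiny-dendrite capacitance to the remaining two.
3. Calculate C as original dendritic area over reduced dendritic area, coupler included. Multiply dendritic capacitance, calcium shell depth, and channel, pump and exchanger densities by C.
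4. **Tune the coupler until all three phases match**, recalculating C each time. The right length depends on your axial resistivity. Lengthen it if bursting begins immediately. If bursting disappears, try longer and shorter values, since either extreme can be responsible. In neocortical pyramidal models, bursting is the mode that shortening can remove.
5. If extracellular potassium accumulates in the model, divide its rate coefficient by C, then fit tonic duration. Multiplying by C would cut the tonic phase short.

**Before reconnecting the circuit:** Overlay somatic and dendritic voltages on the reference traces. Look for no calcium spikes during tonic firing and one per burst. If the sodium-potassium pump drives the cycle, blocking it gradually should give continuous bursting and then depolarization block in both versions. Support for this remedy is qualitative and limited to one model, and the coupler is artificial, so also compare responses to the synaptic inputs you will use.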